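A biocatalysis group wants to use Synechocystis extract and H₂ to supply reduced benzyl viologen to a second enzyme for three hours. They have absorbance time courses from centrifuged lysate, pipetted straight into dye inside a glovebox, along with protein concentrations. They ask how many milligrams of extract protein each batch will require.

Each H₂ reduces two viologen molecules. If k is the absorbance of 1 mM reduced dye in the assay vessel, V is volume in mL, and m is mg of protein, the blank-corrected slope per minute, s, gives:

a(t) = s(t) × V ÷ (2km), in µmol H₂/min/mg.

Supplying N µmol of reduced dye therefore requires approximately N ÷ (2∫a(t)dt) mg under matching conditions, integrating over 180 minutes.

That integral depends on both the height and the duration of net activity, and preparation affects both. Even in a glovebox, raw supernatant may reach only half the attainable rate and stop accumulating dye after roughly 30 minutes. The existing curves could thus greatly overstate the protein needed.

Measure a(t) again after desalting the supernatant on an anoxic column and then adding fresh reduced glutathione to 2.5 mM. Determine m after the column. Desalting probably removes inhibitors or residual oxygen, and thiol probably aids reactivation, although both explanations are unproven.

Because preparations vary, integrate curves from raw, desalted, and fully treated portions of one lysate before scaling up.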